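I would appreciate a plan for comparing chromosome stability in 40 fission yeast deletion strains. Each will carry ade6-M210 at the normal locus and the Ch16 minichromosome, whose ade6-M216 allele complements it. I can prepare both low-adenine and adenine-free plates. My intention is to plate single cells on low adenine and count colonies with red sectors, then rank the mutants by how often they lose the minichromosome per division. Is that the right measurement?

Yes, count the red sectors.

There is a reason to prefer growth in a similar-looking experiment. When a deletion library is screened with ade6+ embedded in the centromeric outer repeats, intermediate growth without adenine is richer in known silencing genes than intermediate colour. That concerns grading partial derepression. Your marker reports whether the minichromosome is present. A cell that loses it founds a red lineage, and the sector records when that happened. On adenine-free plates, those lineages would stop growing and you would lose the record you need.

1. Grow each mutant and a wild-type control without adenine, so that the starting cells mostly retain the minichromosome. Use several independent cultures per strain.
2. Dilute and spread on low-adenine agar at a density that gives well-separated colonies. Adenine in these plates allows cells to keep dividing after a loss.
3. Incubate all strains under the same conditions until the red pigment is clear. Code the plates so that the scorer does not know the genotypes.
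4. Count wholly red colonies separately and exclude them, because their founding cells had already lost the minichromosome.
5. Among the remaining colonies, count those that are at least half red. These are scored as losses in the first division after plating. Smaller sectors reflect later losses, so those colonies count only towards the total.
6. Calculate loss per division as the number of half-sectored colonies divided by the total number of colonies that are not wholly red.
7. Compare each mutant with wild type, reporting the counts and the variation between cultures. Loss is rare in wild type, so you will need many colonies for a useful estimate.

Before studying an unstable strain further, verify its deletion by PCR, since library strains sometimes retain the gene. Go ahead with the low-adenine plates and rank your mutants by half-sector frequency.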